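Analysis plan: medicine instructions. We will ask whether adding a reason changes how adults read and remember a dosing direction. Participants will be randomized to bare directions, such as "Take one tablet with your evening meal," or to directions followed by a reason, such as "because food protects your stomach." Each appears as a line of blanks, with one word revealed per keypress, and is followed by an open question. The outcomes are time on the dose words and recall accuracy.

We will add a third arm whose directions have a neutral ending matched in length to the reason. Reason versus neutral will be the primary contrast. Comparing only against bare directions could make explanations seem to encourage skimming, since extra length alone can take roughly a quarter off the time spent on earlier words, despite a memory question on every trial. Support for that figure is limited and may not extend to dosing directions, so neutral versus bare will estimate it here.

All arms will share trial counts, fillers and questions. For each contrast, we will fit log(RT) ~ arm * trial + (1 | participant) + (1 | item), with supported random slopes, standardized trial, and the comparator coded −0.5 against +0.5. We will report 100 × (exp(b) − 1), where b is the arm coefficient. Times will not be residualized within participants, which would erase differences between arms.

Recall will be modeled across trials by logistic mixed regression. Quickening with improving accuracy will be taken to suggest learning, and quickening with worsening accuracy to suggest disengagement.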